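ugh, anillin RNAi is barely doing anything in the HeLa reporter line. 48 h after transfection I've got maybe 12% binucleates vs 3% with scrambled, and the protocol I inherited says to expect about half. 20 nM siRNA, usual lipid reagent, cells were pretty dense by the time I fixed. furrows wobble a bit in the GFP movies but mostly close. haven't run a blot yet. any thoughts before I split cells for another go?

My bet is incomplete knockdown, made worse by dense cells. Wobbly furrows that mostly close fit partial anillin depletion, and 12% versus 3% suggests the siRNA is doing something. I'd split for another go, but seed thinner and include wells for a blot.

1. Density is the first thing to fix. Crowded cells transfect less well and divide less, and they have to attempt division after depletion to become binucleate. Transfect at about 30% confluence, or reverse transfect, aiming for no more than 70 to 80% at fixation.
2. You may be scoring too early. Take 48 and 72 h samples, reseeding at 24 h if needed, and count multinucleates too.
3. Delivery or the siRNA stock may be poor. Use a fresh aliquot, make complexes in serum-free medium, and compare 20 and 50 nM with matched scrambled controls. Include a known good siRNA, such as KIF11 for mitotic arrest or ECT2 for binucleates.
4. If the reporter is GFP-anillin, it could be rescuing. A UTR-targeting siRNA may spare the transgene, and some constructs are deliberately resistant. In that case this goes to the top of the list, so check the target site today and run parental HeLa alongside.

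The blot plus the positive control will sort most of this out. Load 100, 50, 25 and 10% of scrambled lysate so you can judge depletion, aiming for roughly 90%, and harvest at matched density because anillin levels vary with the cell cycle. If the positive control fails, fix delivery with fresh lipid or a lipid titration. If it works but anillin persists, try a second siRNA or a second transfection at 24 h. If anillin is gone and furrows still close, film for a few hours longer, since they can reopen late.

If you have spare fixed coverslips, stain for anillin now to see whether depletion is patchy or uniformly weak. Add a cell outline stain too, because binucleates are easy to miscount in crowded fields.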